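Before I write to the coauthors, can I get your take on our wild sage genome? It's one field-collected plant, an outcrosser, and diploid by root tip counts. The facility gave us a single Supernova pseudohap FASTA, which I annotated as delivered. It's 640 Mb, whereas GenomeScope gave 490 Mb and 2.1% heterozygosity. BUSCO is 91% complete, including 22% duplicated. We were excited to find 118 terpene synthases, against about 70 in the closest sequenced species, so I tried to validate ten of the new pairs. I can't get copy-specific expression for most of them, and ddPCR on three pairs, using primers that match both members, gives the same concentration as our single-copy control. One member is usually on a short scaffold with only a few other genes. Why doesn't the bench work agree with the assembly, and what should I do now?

Your bench work is probably right, and many of the new pairs are two alleles of one gene. At 2.1% heterozygosity, Supernova can assemble divergent haplotypes separately and retain both, even in pseudohap output. That explains the extra 150 Mb, duplicated BUSCOs and short scaffolds. True duplicates should give twice your control's ddPCR concentration.

I would do the following:

- Map the original reads back, with barcodes trimmed, and compare depth with single-copy genes. Separated alleles should each have about half depth, whereas true paralogs each have full depth. Include multimapping reads.
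- Align the short scaffolds to their partners with minimap2. Matching flanks and gene order, together with half depth, identify haplotigs.
- Run purge_dups or Purge Haplotigs, checking the depth cutoffs by eye. Aim for roughly 490 Mb and much lower BUSCO duplication, with completeness near 91%.
- Reannotate and recount, inspecting each removed terpene synthase, because purging can discard real tandem copies. Remap the RNA-seq too, since the allelic copies were competing for reads.

If important clusters remain ambiguous, about 30 to 40x PacBio HiFi assembled with hifiasm is the best fallback, ideally from the same plant.

Tell the coauthors now that 118 is probably inflated and the expansion claim is on hold. Some expansion may survive, but count the relative's genes with the same pipeline before comparing.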